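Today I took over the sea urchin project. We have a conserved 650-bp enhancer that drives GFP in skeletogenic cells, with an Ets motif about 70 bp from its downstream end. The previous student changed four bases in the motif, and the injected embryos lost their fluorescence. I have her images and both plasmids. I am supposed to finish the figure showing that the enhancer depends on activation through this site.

Fluorescence reflects the combined behavior of all the proteins assembled on the enhancer. Changing four bases may remove an activator, but it may also leave a faulty local complex that shuts down an otherwise capable remainder. More substitutions could all do the same thing. What I most need to learn is whether the enhancer works with this whole neighborhood gone.

I will make two different substitutions covering the full motif, keeping the spacing, to guard against creating a new binding site. Beside them I will build two truncations, removing about 100 and 150 bp from the downstream end. I want both because the deeper cut may lose other inputs. Clipping out only the motif could just damage the complex again.

Every injection session will include the wild type. I will count expressing embryos out of all that carry the construct and note brightness and pattern by tissue.

If substitutions and truncations both lower expression, activating input is supported, although the cuts take neighbors too. If only truncations lower it, other removed DNA probably contributes. If neither does, I will look for redundant sites and repeat the substitution in an active fragment without them.

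If the substitutions are dark and a truncation glows, the remainder can work without this input. I will then invert 50–80 bp around the site, with and without a substitution, and repeat with different breakpoints to control for junctions. Rescue of the mutant supports local disruption, provided the unmutated inversion works.

The truncation could also have removed a real activator together with a repressor. Before dismissing activation, especially if inversion fails to rescue, I will mutate neighboring sites alone and with the Ets substitution. Raised or restored expression would suggest a repressor.

Inversion rescue rests on thin evidence and an inferred mechanism, so my own constructs must decide. The figure will make claims about the reporter only.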